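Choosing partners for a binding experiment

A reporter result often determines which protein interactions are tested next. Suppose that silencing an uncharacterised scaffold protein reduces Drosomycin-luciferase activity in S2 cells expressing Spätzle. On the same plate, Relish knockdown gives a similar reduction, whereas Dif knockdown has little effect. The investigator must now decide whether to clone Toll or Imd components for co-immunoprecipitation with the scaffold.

First identify the active pathway by silencing MyD88, Imd and Kenny separately. Resemblance to Relish knockdown cannot decide the matter, because this Toll response can require both Relish and Dorsal, with little need for Dif. Findings vary among laboratories, so check all three factors in the same run.

Confirm that the Imd and Kenny dsRNAs inhibit Attacin A induction by heat-killed E. coli. If they do, yet only MyD88 silencing among the three upstream knockdowns blocks the Spätzle response, begin cloning Toll components. If they also reduce that response, investigate unintended Imd stimulation before choosing partners.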